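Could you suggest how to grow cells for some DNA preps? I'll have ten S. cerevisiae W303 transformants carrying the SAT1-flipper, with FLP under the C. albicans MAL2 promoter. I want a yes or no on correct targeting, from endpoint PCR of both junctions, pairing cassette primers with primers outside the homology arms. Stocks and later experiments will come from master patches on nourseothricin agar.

Random integration is the usual fear, but your outside primers will distinguish it from correct targeting. I also paused over the repressed recombinase, since repression often leaves enough activity to change a growing population. MAL2 does leak in this yeast, which probably explains the poor growth of such strains in selective broth, and a drug-free culture may acquire cells without the cassette.

That would matter if you were measuring retention or keeping the culture. You are only asking whether the junctions exist. A mixed culture still gives both bands, and excision cannot create them in a mistargeted clone.

So grow an ordinary short culture of each clone in plain YPD at 28–30 °C, pellet it and extract as usual. Run both PCRs with the parent as a negative control, and keep the clones that give both products.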